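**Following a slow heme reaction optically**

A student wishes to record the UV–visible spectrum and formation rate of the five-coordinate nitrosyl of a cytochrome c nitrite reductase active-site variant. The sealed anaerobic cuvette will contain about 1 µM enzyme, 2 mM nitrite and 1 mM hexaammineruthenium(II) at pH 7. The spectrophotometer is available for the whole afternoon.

Run the reaction as designed and follow it to its plateau. Record a starting spectrum, initiate the reaction without admitting air, and scan every few minutes. After correcting for the reagents, plot the rise at 375–380 nm against time. Expect a half-time of roughly 30 minutes, and allow about two hours for the endpoint.

Incomplete conversion becomes a concern when such a variant has very little reductant, as in an EPR sample made with two equivalents of reduced dye. Freezing that mixture after half an hour can forfeit half or more of the signal, and the usual remedy is 30 equivalents of the NO donor DEANO followed by another hour of incubation.

Here the reductant is in about a thousandfold excess over enzyme. Dilute variant enzyme converts fully within two hours under these conditions without a donor. Oxidized ruthenium would overlap the enzyme's EPR signal, but that overlap has no bearing on an optical measurement. The student should fit the donor-free time course and take the plateau spectrum as that of the product.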